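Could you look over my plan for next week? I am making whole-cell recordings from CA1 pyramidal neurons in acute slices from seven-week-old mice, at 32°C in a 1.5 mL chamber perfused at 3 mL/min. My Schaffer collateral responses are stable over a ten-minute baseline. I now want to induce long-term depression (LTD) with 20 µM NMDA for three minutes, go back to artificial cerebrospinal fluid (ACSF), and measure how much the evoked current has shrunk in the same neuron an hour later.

I would change how the NMDA exposure ends. With washout alone, some neurons in slices of this age depolarize and never recover. Your bath clears at best as exp(−flow × time/volume), so 95% exchange takes 90 seconds, and the tissue lags behind. Leftover NMDA probably keeps driving current while depolarization relieves magnesium block. Discarding those cells could leave you studying only resistant neurons, so stop the stimulus with the antagonist APV.

1. Make carbogenated ACSF with, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate.
2. Prime three lines with ACSF, ACSF plus 20 µM NMDA, and ACSF plus 100 µM APV. Match their delays so that APV enters the chamber just as NMDA delivery ends.
3. Take your baseline, then apply NMDA for 3 minutes in current clamp.
4. Switch straight to APV for 5 minutes.
5. Return to ACSF for the rest of the hour.

Interleave controls that receive only the APV step, and compare changes between groups, because long recordings drift. In a few further cells, keep APV present throughout induction, which should prevent LTD.

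Expect a strong depolarization with roughly four minutes of firing, followed by a lasting return to near resting potential. At an hour, evoked currents should be down by about a third, with little change in controls.

Count the cells that fail to repolarize in each group during your first sessions. If losses continue, check when APV really arrives. If LTD is missing, look for early arrival or carryover.

These settings work but are not proven optimal. The frequency of failure after plain washout and the separate benefits of APV, magnesium and ascorbate have not been measured for this protocol. Remember also that NMDA receptor responses will be obscured until the APV clears.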